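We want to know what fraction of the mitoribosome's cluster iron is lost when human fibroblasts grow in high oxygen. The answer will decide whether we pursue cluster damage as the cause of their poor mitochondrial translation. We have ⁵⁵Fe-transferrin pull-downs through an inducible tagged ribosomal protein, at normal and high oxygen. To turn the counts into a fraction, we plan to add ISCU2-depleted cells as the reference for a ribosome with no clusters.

Start from what the counter sees. Resin counts per milligram of input protein are C = S + B, where S is cluster iron and B is stray iron. The fraction lost is

L = (C_normal − C_oxygen) / (C_normal − C_zero).

This holds only if the zero reference has S near zero and all three samples share the same B.

ISCU2 depletion threatens the second condition. The cells sense iron shortage, import more and deposit it in mitochondria, probably as aggregates that reach the resin. Suppose S = 2B, so that C_normal = 3B. If depletion removes every cluster but triples the background, C_zero is also 3B and the denominator vanishes. Any further rise makes it negative. Subtracting a matched control assumes that both resins trap aggregates equally, which has not been validated.

The reference must therefore remove S without disturbing iron regulation, and depleting the ligating subunits can do that.

1. Use a non-ligating bait, and estimate B with an unrelated mitochondrial protein carrying the same tag.
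2. Silence ligating subunits covering every cluster, and give the other samples control siRNA. Transfect on days zero and three, label from day three, induce on day four and harvest on day six.
3. Require similar lysate ⁵⁵Fe per milligram everywhere, including at high oxygen, which could itself alter iron uptake.
4. Calculate C. If the depleted sample falls close to B, use it as C_zero and compute L.
5. Blot for bait and partners, because recovering fewer intact ribosomes also lowers S.
6. Before attributing a translation defect to the cluster sites, compare RNAi-resistant wild-type and cysteine-substituted subunits for translation and assembly. The wild type must rescue and the mutants must be expressed.

Support for this approach is limited, and results elsewhere are mixed. Measure lysate iron and control-resin counts under ISCU2 knockdown to learn whether B shifts in your fibroblasts.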